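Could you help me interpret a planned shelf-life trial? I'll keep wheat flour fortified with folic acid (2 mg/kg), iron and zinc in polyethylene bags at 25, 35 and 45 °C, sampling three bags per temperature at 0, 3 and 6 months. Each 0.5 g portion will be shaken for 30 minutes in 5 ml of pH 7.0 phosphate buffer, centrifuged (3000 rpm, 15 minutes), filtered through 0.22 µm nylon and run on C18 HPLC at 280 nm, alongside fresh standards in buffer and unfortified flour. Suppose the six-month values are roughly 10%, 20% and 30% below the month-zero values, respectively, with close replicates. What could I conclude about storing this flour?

I start with about 1 µg of folic acid per portion, or 0.2 µg/ml. A 20 µl injection carries 4 ng, giving a peak of very roughly 1 mAU. That is small but measurable if the unfortified flour is clean at that retention time. Solubility at pH 7 is far above this concentration, and 30 minutes should dissolve the added vitamin.

Could recovery imitate loss? A constant fractional shortfall cancels against month zero. Saturable binding to nylon would not cancel, but even a fixed loss of 0.2 µg would only turn a true 24% decline into 30%, and could not create the temperature trend. Ageing would have to trap nearly a third of a soluble additive to explain the result, which seems less likely than oxidation over months in warm, iron-containing flour.

I also wonder about drying through polyethylene. Falling from roughly 13% to 8% moisture would concentrate the flour by about 6%, slightly masking loss in the hottest bags.

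I would conclude that folic acid declines faster with warmth, with about 1.8, 1.6 and 1.4 mg/kg left from a nominal 2 after six months. This flour, in these bags, is best stored at or below 25 °C, where it retains about 90%. Hotter storage calls for faster turnover or an overage.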